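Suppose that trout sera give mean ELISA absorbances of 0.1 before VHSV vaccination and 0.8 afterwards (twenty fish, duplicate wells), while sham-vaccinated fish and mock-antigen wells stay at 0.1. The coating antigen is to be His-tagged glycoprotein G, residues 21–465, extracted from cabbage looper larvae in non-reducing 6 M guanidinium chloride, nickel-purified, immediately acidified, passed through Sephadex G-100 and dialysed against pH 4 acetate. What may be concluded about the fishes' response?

Let's follow the antigen through. Guanidinium unfolds G, and dialysis may not restore its shape. Without reductant, existing disulfides can survive, while prompt acidification limits their scrambling. Acid also favours G's low-pH conformation, so we can't assume that the plate displays the virion's native surface. Could that undo our result? Lost epitopes would mainly hide antibodies, and we already have a rise from 0.1 to 0.8. Enough recognisable structure, whether linear or refolded, evidently remains.

What might we have added along the way? Larval proteins and insect glycans can accompany G, the nickel column can leak metal, and Sephadex can shed traces of dextran. Acetate and residual guanidinium are largely diluted and washed away during coating. For a contaminant to explain our signal, it would have to attract antibodies only after vaccination, yet be missing from comparably processed mock antigen. That is unlikely. Antibodies to the His tag would be a serious alternative only if the vaccine also carried it, which nothing here suggests.

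Finally, trout IgM can stick to plastic or aggregated protein, and immune stimulation can increase that background. But preimmune sera and sham-vaccinated fish stay at 0.1, as do the mock wells, leaving little room for stickiness to account for a 0.7 increase.

We can conclude that vaccination induced, on average, serum antibodies that bind VHSV G within residues 21–465 as presented by this preparation. We may be missing antibodies that require native G, and eightfold absorbance does not mean an eightfold titre. Whether the antibodies neutralise virus or the fish are protected would need neutralisation and protection data.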